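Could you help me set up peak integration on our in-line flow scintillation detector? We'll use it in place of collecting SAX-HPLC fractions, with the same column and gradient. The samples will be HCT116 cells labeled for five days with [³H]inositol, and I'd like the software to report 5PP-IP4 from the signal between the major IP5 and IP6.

Set two windows there, using radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5, and confirm that they resolve through your flow cell. Deleting IP6K1 and IP6K2 lowers the 5PP-IP4 peak sharply but raises the other, so one window would blend opposite changes.

The falling peak also leaves a remnant, probably an IP5 isomer, and no tritium detector distinguishes co-eluting compounds. Run double-knockout extracts beside wild type and normalize both to lipid counts. Have the software report any knockout signal in the 5PP-IP4 window as "unidentified," and only the wild-type excess as "IP6K-dependent."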